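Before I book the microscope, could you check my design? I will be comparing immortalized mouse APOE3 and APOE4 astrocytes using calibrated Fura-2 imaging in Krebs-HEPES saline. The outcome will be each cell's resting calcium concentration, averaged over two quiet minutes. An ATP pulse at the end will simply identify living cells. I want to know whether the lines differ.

Go ahead in Krebs-HEPES. Saline misleads when the outcome is ATP peak height, because a few minutes without serum lifts APOE3 peaks to match APOE4 peaks. Your outcome is resting calcium, and the APOE4 line's lower resting level shows with or without serum. Using ATP just to identify living cells does not depend on that peak difference.

Load and wash both lines identically, allow the dye to de-esterify, and record your two minutes. Convert the background-corrected ratios to concentrations, average by coverslip, and compare the lines across independent passages.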